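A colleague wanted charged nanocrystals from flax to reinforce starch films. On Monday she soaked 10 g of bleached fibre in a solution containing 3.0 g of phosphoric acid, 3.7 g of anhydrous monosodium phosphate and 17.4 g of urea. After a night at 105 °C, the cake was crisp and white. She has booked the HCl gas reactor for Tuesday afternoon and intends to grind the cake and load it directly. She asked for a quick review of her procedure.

She should return the cake to the ventilated oven until it nearly stops losing weight, probably after two to three days in total. One night removes the water but probably leaves over half the urea. Unwashed cellulose in that state turns black almost immediately in HCl gas, even at room temperature, and washing will not rescue it. Crispness and whiteness are no assurance.

She can follow the cure by dividing each weighing by her 34.1 g of starting solids. The ratio should decline steadily as urea decomposes, slow as its unstable products break down, and settle near one half, or roughly 17 g. She should stop there, since prolonged heating acidifies and browns the fibre. A faint tan is acceptable.

Next she should grind the cake, let it absorb about 6% moisture and expose a pinch to the gas. If that blackens, the rest needs more oven time. Otherwise she can hydrolyze for four hours at about 1.1 bar. The timing comes from one cotton formulation, so her own weighings should decide when the flax is ready.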